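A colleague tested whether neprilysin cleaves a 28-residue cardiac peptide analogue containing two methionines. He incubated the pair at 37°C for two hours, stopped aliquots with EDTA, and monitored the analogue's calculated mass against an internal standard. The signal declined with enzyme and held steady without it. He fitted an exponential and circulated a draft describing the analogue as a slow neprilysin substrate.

This decline does not yet demonstrate cleavage. Methionine oxidation can shift nearly half of a peptide to higher masses in that time while leaving its backbone whole. The steady control cannot exclude this, since the enzyme preparation may influence oxidation. He should rerun every aliquot, also recording the +16 and +32 Da forms, which usually elute earlier. He should then add their areas to the unmodified area, divide by the internal standard, and compare with time zero. The substrate claim stands only if that combined signal falls while fragments grow.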